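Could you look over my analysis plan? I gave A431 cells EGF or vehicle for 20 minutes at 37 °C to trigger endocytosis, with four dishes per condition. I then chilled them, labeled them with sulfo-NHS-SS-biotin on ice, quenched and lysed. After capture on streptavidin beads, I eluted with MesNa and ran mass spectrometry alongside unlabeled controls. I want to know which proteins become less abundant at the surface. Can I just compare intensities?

Yes, the ordinary comparison fits your experiment.

Extra care is needed when cells are labeled first, warmed, and then stripped with MesNa so that the remaining biotin can be read as uptake. Any surface tag that survives then passes for internalized protein. Labs have mixed results with stripping, so for that design you would check your own uptake against never-warmed, stripped cells before deciding whether to cover the remainder with free streptavidin.

You labeled after the warm incubation, however, and your MesNa only released proteins from the beads. Surface biotin is the signal you want, and covering it would erase your measurement.

Go ahead and filter out proteins that are not enriched over the unlabeled controls. Normalize the labeled samples, compare log intensities between EGF and vehicle across replicates, and correct for multiple testing. Check that the EGF receptor falls, as expected after stimulation. Report the hits as reduced in surface abundance, since shedding or slower delivery can lower that as well as endocytosis.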